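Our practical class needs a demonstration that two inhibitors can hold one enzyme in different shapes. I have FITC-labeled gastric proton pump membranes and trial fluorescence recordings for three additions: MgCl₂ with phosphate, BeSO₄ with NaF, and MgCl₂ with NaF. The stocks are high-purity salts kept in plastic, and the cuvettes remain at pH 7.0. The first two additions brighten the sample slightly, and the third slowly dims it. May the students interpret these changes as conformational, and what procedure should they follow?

Yes, the ordinary interpretation holds. A falling FITC trace is suspect when aluminum and fluoride are present together, because that combination can quench the dye nonspecifically and overwhelm the protein's signal. None of your additions contains aluminum. Slow dimming is the expected response to magnesium fluoride, and your steady pH excludes dimming by acid.

Have the students proceed as follows, with staff dispensing the toxic beryllium and fluoride stocks.

1. Suspend membranes at about 7 µg/mL in potassium-free buffer containing 1 mM MgCl₂ at pH 7.0. Stir at 37 °C, using a fresh sample for every addition.
2. Set excitation to 495 nm and emission to 515 nm. Collect enough baseline to estimate drift.
3. Add 5 mM MgCl₂ and 5 mM phosphate to produce E2P. The signal should climb by about 8%, getting halfway in roughly 20 seconds.
4. Treat the next sample with 1 mM BeSO₄ and 4 mM NaF. It should gain about 7% within seconds.
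5. Treat the last with 5 mM MgCl₂ and 10 mM NaF. It should lose about 8%, with a half-time a little over a minute. Keep recording for ten minutes, since stopping early underestimates the change.
6. Remove baseline drift, and correct for dilution by multiplying readings after the addition by final volume divided by initial volume.
7. Work out 100 × (plateau − baseline)/baseline, and compare each inhibitor's direction and amplitude with those of the phosphate sample.

The class can conclude that beryllium fluoride gives an E2P-like environment around the dye, whereas magnesium fluoride gives a different one. Brightening fits the actuator domain shielding the label, and dimming fits that domain moving away from the nucleotide domain. Keep their conclusions to the cytoplasmic side, because this probe does not report whether the luminal gate is open.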